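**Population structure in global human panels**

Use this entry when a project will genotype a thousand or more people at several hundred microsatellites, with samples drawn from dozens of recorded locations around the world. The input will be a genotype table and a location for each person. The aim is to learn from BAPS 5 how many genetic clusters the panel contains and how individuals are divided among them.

1. Fix the individuals, loci and model, and keep the default uniform prior, so that all scores can be compared.
2. Cluster whole locations and save the partition with the best log marginal likelihood (logML). For about 80 locations, use ten runs with the maximum number of clusters, K, at 30. This partition is also a valid arrangement of individuals, so its score is attainable.
3. Cluster individuals from that partition at K = 30, if your implementation permits. Reassigning people can improve it, whereas a default start at modest K can miss about half the clusters in these panels without ever touching the ceiling.
4. If you cannot supply a start, raise K into the high hundreds, beyond half the sample size if needed. This also lifts the score above the location result.
5. Track logML as you go, because the cluster count grows before the score recovers.
6. Reject any result below the saved score, since that search has missed the optimum. Keep the highest-scoring individual partition that equals or exceeds it.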